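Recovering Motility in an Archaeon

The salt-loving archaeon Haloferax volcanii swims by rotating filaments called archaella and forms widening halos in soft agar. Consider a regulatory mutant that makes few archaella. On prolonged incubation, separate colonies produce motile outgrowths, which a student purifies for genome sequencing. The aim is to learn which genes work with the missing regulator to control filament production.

Most people would begin by ranking genes according to how many outgrowths carry mutations in them. Recurrence, however, shows only that a gene was selected. A halo's edge favors faster spreading of any kind, so even a gene altered in every outgrowth may have nothing to do with the regulator.

The remedy is to put wild type through the same selection. Grow independent wild-type halos under identical conditions for the same time, purify cells from their edges, and sequence at least two isolates alongside the outgrowths and both unselected parents. Remove each parent's variants from its descendants, including large deletions in the comparison.

Genes mutated in both backgrounds, even at different positions, probably reflect adaptation to the agar. Sort the mutant-specific changes by operon and pathway, since several genes hit once each may reveal a single route to restoring archaella.

How often assay adaptation misleads in archaea is not established, and shared mutations may assist rescue. Check filament production, then rebuild both kinds of change, alone and combined, in the original mutant before naming a suppressor.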